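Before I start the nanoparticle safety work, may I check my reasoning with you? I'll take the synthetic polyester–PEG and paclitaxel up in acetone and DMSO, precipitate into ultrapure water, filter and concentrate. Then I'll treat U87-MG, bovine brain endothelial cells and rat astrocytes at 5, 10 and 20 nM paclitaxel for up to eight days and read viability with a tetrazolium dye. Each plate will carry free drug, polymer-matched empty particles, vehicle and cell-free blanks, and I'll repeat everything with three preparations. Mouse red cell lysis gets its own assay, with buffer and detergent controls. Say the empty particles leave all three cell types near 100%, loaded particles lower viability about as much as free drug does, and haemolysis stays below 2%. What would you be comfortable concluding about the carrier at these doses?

Tetrazolium reduction tracks the amount of metabolically active cells, so over eight days it picks up both killing and slowed growth. Particles could scatter light or react with the dye, but there is very little material here. Paclitaxel at 20 nM is about 17 ng/ml, which means roughly 0.2–2 µg/ml of polymer if loading is 1–10%. Optical interference should be negligible at that level, and your cell-free blanks cover it. The vehicle wells account for solvent, while the matched empty particles isolate the polymer's contribution. Haemolysis separately tests membrane damage, with buffer and detergent setting the scale.

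Given those results across three preparations, I'd be comfortable concluding that the carrier has no detectable effect on viability in these three cell types for up to eight days, and is non-haemolytic to mouse red cells at the concentrations tested. The loaded formulation retains about the activity of free paclitaxel, and its toxicity is attributable to the drug. Report the polymer concentrations alongside the drug doses, and call the carrier cytocompatible in vitro over that range.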